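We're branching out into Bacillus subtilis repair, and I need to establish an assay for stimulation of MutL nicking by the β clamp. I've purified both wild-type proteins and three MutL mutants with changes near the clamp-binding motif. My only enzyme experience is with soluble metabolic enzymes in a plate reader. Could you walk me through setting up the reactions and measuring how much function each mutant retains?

I'd measure cleavage of linear DNA on a denaturing gel, since β can slide onto free ends without a clamp loader. Treat these conditions as starting points.

1. Mix 10 nM fluorescently end-labeled 200 bp DNA with 20 mM Tris pH 7.5, 50 mM KCl, 1 mM manganese chloride, 1 mM magnesium chloride, 0.5 mM ATP and 0.1 mg/mL BSA.

2. Titrate wild-type MutL from 0.05 to 1 µM, with and without 1 µM β dimer, at 37 °C. Keep storage buffer contributions equal, and pick the concentration giving the clearest stimulation.

3. Sample at 0, 5, 15, 30 and 60 minutes into formamide with EDTA, heat, and run on 8% urea PAGE.

4. Quantify the loss of full-length DNA, fitting initial rates below about 25% cleavage.

5. Test the mutants alongside wild type three times. Subtract each protein's rate without β from its rate with β, and express that as a percentage of the wild-type difference.

Report basal rates too, since a drop there suggests a catalytic or folding defect. Rescue by extra β suggests weakened binding.

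Include β alone and ideally nuclease-dead MutL, such as D462N, because trace nucleases mimic activity. If stimulation is weak, vary KCl from 25 to 125 mM. Supercoiled plasmid on agarose is easier for checking basal nicking, but efficient β loading there needs the loader.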